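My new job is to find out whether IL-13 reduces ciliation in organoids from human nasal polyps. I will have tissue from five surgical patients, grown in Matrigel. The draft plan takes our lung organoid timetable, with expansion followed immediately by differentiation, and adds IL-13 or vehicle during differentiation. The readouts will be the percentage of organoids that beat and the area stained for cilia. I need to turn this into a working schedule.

A loss of cilia can only be measured if the controls have cilia to lose. Healthy swab-derived nasal organoids mostly grow solid, unlike lung ones, and those that stay solid hardly ciliate, perhaps for want of a lumen. If polyp lines behave similarly, both groups could sit near zero and hide an IL-13 effect.

So I'll watch for solid spheres and start without cytokine. After ten days of expansion, I'll divide each line into two sets of a few wells. One goes straight into PneumaCult-ALI with 10 µM DAPT. The other gets 6–10 days of that medium after four lumen-enlarging days in Advanced DMEM/F-12 with just HEPES, GlutaMAX and penicillin/streptomycin, each at 1%. I'll feed every second day.

The longer route ciliates healthy lines densely, but whether it offers any advantage is uncertain, and outcomes vary by laboratory. I'll tally hollow and beating organoids across whole wells on days 10 and 14 after expansion ends.

If pretreatment clearly gives more beating, both IL-13 and vehicle groups will get it. Otherwise I'll switch both directly.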